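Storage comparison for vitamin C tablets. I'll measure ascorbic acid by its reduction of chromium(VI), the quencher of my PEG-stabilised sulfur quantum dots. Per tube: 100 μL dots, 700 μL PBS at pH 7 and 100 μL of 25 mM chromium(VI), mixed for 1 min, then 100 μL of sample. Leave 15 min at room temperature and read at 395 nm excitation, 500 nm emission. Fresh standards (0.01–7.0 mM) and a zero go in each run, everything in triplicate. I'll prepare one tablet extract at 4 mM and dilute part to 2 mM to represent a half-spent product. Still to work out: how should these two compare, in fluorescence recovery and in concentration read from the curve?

Chromate dims the dots largely by absorbing the excitation light. Ascorbate converts it to weakly absorbing chromium(III), with three ascorbates reducing two chromiums, so fluorescence returns as chromate is consumed.

The two extracts would look alike if both used up the quencher. However, each tube holds 2.5 μmol of chromium(VI). The 4 mM extract supplies 0.4 μmol of ascorbate, enough to reduce about 11%, and the 2 mM extract about 5%. Even the top standard removes only about 19%, so neither extract approaches that plateau.

Both tubes will remain far dimmer than unquenched dots, but the 4 mM tube should rise roughly twice as far above the zero, or somewhat more because recovery curves upwards. Raw intensities need not be in a 2:1 ratio. The standards share that curvature and the 15 min reaction time, so a curve fitted to them accounts for both.

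The extracts should read about 4 mM and 2 mM, with the half-spent sample showing about 50% remaining.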